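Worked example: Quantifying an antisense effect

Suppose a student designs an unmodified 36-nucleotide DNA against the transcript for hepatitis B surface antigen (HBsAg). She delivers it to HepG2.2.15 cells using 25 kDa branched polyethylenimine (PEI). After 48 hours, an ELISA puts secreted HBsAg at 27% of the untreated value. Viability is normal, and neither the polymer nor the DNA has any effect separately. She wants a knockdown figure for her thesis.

The tempting answer is 73%, but her data cannot yet support it. A complex can have activity that its ingredients lack. Branched PEI carrying DNA of this length can remove about half the secreted HBsAg without recognizing a transcript, harming cells or changing e antigen. An irrelevant plasmid in PEI would miss this too.

She must repeat the experiment with a non-targeting, unmodified, single-stranded 36-mer at the same dose and PEI-to-DNA mass ratio. With targeting signal T and control signal C, the calculation is:

Specific knockdown = 1 − T/C

If C were 45% of untreated, the answer would be 1 − 27/45, or 40%. If C were 27%, there would be no evidence of targeting. Because the calculation assumes that the effects multiply, she should present both percentages alongside it.

The background is poorly characterized across systems, so C must be measured. She should then look for reduced target RNA relative to that control, and for knockdown with a second carrier whose delivery she has verified using fluorescent DNA.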